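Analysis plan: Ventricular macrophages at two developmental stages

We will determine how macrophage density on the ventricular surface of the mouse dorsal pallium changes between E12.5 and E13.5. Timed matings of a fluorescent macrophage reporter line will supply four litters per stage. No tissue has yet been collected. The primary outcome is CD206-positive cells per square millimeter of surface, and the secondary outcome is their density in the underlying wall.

Rationale. The primary outcome depends on retaining cells that adhere to the surface without tissue around them. In slide-mounted cryosections, they detach and accumulate on the glass, which lowers density and makes attached cells look free. Uncovered floating slices lose them in patches, so no single correction factor can recover the count. We will therefore accept surface counts only from slices covered with agarose before staining.

Preparation. Closely staged brains will be fixed, embedded in agarose with the ventricles unopened, and sliced at approximately 500 µm on a vibratome. Each slice will then be re-embedded under gently applied drops of agarose, with as few prior rinses and transfers as possible. This is the critical operation, because the first block does not protect the lumen once it is cut open. A coverslip will be applied and removed after the gel sets. Slices will remain in their gel throughout CD206 and ZO-1 immunostaining.

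Pilot. We will optimize conditions starting from 4% paraformaldehyde, 2–3% low-melting agarose near 37°C, and antibody incubations of one to three days. Plots of signal against depth will define the evenly labeled range eligible for counting.

Quantification. Confocal stacks will exclude the cut faces. For each embryo, surface density will equal attached cells divided by the area outlined by ZO-1, and wall density will equal cells within the wall divided by sampled volume. Unattached luminal cells will be tabulated separately. The stage comparison will account for litter.

Quality control. Bare patches, clumps or cells on the glass will flag a slice for possible displacement. This preparation should give densities close to those in life, but it has had little validation, particularly at E12.5. At both stages, we will therefore image reporter fluorescence in selected slices before and after staining. If available, two-photon imaging in vivo will provide a reference for superficial regions.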